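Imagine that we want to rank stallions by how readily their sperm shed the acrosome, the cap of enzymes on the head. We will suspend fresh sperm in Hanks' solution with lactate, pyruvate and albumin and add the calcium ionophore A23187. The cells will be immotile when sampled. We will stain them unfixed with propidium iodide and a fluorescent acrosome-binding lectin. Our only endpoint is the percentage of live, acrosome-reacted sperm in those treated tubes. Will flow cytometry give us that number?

It will, and I want you to see why. Live staining does go wrong in this medium when stallion sperm are swimming vigorously. Viability then lands some 20–30 percentage points beneath motility, which cannot be right, because dead sperm do not swim. The remedy in that case is to use a fixable dye, fix the cells and disperse them.

Now look at what is in our tubes. The ionophore has stopped the sperm, and we are counting only the live, reacted cells among them. For that measurement, in stallion sperm immobilized by A23187, live staining and the fixed, dispersed preparation agree. The extra processing would give us the same answer with more work.

So we select single sperm, take those that exclude propidium iodide as alive, and use the lectin signal to find which of them have reacted. We divide that count by all the sperm analyzed. We stain live, just as planned, and rank the stallions on the result.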